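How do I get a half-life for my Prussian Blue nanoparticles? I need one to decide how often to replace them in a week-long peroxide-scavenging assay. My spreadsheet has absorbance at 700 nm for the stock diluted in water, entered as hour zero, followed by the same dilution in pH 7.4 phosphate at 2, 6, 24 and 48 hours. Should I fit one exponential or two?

Your hour-zero point was measured in water, while every other point was measured at pH 7.4. That transfer alone shifts the band toward the blue and removes about a fifth of the absorbance in seconds. It is an equilibrium that acid reverses. A double exponential would treat it as a burst of decomposition, and a single one would give too short a half-life, so you would replace particles too often.

Repeat the run with a proper starting value. Blank on phosphate at assay temperature, mix the stock into that buffer, and read within a minute to get each replicate's A₀. Staying at 700 nm is fine. Add several early readings, extrapolating to mixing if they fall quickly, and verify that the pH stays constant. Don't just rescale the water value by 0.8, because the step depends on the formulation.

Now plot ln(Aₜ/A₀) against time. If it is straight, its slope is −k and the half-life is ln(2)/k. Consider a more complex model only if curvature remains. If the signal never approaches half, run longer before trusting the estimate, and remember that it describes absorbance, so check scavenging activity separately.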